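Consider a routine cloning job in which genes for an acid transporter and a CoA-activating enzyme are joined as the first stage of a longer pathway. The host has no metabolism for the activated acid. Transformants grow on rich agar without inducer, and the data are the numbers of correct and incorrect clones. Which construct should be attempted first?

Only cells that grow become countable clones, so assembly efficiency alone cannot decide. Leaky expression and trace dietary acid form thioester T at rate f. With consumption c and growth rate μ, dT/dt = f − c − μT. When c is zero and dilution lags, T can swallow the small CoA pool. But f is tiny, so even a slow consumer can match it. Therefore, build the larger plasmid first, including a CoA-releasing enzyme. This model rests on qualitative benzoate evidence, and comparing recovery on defined and rich agar helps test it.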